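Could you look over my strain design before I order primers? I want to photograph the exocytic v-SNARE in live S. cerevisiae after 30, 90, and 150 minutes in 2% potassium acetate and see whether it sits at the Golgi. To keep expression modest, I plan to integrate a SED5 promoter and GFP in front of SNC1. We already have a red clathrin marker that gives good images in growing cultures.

Order the primers for SNC2, keeping your promoter and single N-terminal GFP. At that expression level, acetate starvation leaves Snc1 diffuse in almost every cell, which would hide the enlarged trans-Golgi compartments that Snc2 labels brightly.

Replace clathrin too, because starvation releases it from the Golgi. Add three mCherry copies to the C-terminus of Drs2, an integral membrane protein. At each time point, count cells with foci in each channel, then test their overlap. This behavior is known from only one background, so build your Snc1 strain as a comparison if possible.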